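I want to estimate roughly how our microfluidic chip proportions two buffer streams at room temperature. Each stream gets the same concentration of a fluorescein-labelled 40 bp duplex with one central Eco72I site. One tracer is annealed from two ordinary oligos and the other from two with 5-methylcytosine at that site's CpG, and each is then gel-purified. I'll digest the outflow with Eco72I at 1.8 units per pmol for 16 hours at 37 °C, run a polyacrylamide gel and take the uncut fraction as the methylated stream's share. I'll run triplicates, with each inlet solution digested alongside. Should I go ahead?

Your readout depends on the ordinary duplex being cut nearly to completion, since any survivor counts as methylated. Short duplexes carry many more sites per microgram than the DNA used to define a unit, so the enzyme is less abundant than it sounds. Assuming the usual lambda DNA definition, one unit cuts roughly 0.1 pmol of sites in an hour, giving you a nominal two- to threefold margin over 16 hours. Loss of activity overnight could narrow that, but your unmethylated inlet digest will show it. At the same total DNA concentration, that control has at least as much to cut as any outflow sample. The methylated inlet covers the opposite risk, that a long incubation erodes protection.

Strand swapping could mislead you more quietly, because it would create hemimethylated duplexes only in the mixture, where the inlet controls cannot see them. I think it very unlikely here. A 40 bp duplex in digestion buffer is far below its melting temperature at 37 °C, and gel purification removes most of the spare single strands that could promote exchange.

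The two tracers have practically the same size and diffusivity, so the chip should carry them alike. The central site leaves ample flanking DNA for the enzyme, and the roughly 20 bp products should separate cleanly from the parent. Because cutting conserves the fluorescein, uncut signal divided by total lane signal needs no correction for length or loading.

Yes, go ahead as planned. With the ordinary inlet essentially all cut and the methylated inlet intact, the uncut fraction is a sound rough estimate of the methylated stream's share.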